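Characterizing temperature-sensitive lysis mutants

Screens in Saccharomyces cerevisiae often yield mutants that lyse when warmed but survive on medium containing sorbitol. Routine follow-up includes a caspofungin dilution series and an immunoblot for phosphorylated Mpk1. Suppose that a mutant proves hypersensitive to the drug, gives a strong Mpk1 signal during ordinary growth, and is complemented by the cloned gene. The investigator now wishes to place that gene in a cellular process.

It is tempting to choose wall construction, yet excess turgor produces the same observations. Trapped glycerol draws in water, and the cell answers by activating Mpk1 and fortifying its wall. Heat adds stress, caspofungin prevents fortification, and sorbitol lowers the pressure. Separate the explanations as follows.

1. Wash log-phase mutant and wild-type cells and resuspend them in water to an A600 of about 0.7. Add Zymolyase 20T to 150 µg/ml and plot A600(t)/A600(0). Run samples without enzyme, because water is itself an osmotic shock. A faster decline suggests a defective wall, and a slower one suggests reinforcement.

2. Assay intracellular glycerol in unstressed cultures and divide by culture density. Include fps1Δ, which lacks the export channel, as a positive control. Look for an increase of several-fold or more.

3. Make the causal test by removing both GPD1 and GPD2 from the mutant. A single deletion may leave enough synthesis to conceal suppression. Glycerol is implicated if lysis, drug sensitivity and Mpk1 activation subside. Homozygous diploids help because they lyse more strongly and pick up suppressors less easily.

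4. If glycerol is implicated, combine the mutation with fps1Δ and compare growth at a semi-permissive temperature, searching near 34.5°C. Overproduction should aggravate fps1Δ, whereas lost channel function should add nothing. Confirm by following labeled glycerol release after hypo-osmotic shock, correcting for poorer loading. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite also support low channel activity. Protein abundance is no guide, as poorly active Fps1 can accumulate.

Assign a wall function when digestion is rapid, glycerol is normal and suppression fails. The opposite pattern favors glycerol homeostasis. Insist on agreement, because digestibility is not strength and true wall mutants can remodel into resistance. The pressure explanation rests on inferred turgor in one genetic background, so its frequency is unknown and your own strain must be tested.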